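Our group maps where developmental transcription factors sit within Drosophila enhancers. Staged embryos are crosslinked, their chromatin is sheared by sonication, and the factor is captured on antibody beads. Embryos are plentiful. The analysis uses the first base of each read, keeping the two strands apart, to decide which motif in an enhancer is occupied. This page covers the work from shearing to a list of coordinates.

1. Shear reproducibly to short lengths, because the breakpoints limit precision.
2. **Ligate the adapters, and do not tagment on the beads.** Elute, reverse crosslinks, purify, end-repair, A-tail, ligate with T4 DNA ligase and index by PCR. This preserves ends that bracket the protein. Tn5 seems as though it should cut closer, but it can favor long fragments and scatter both strands' starts to both sides, worsening resolution.
3. Clear adapter dimers but retain short inserts, which locate sites best. Sequence paired-end to obtain their sizes.
4. Inspect strong, isolated motifs in 200 bp and 2 kb windows, since close views conceal shoulders.
5. Check a pilot, because few factors have been examined this way. After background subtraction, find the fraction of all ends that are forward and left of the motif or reverse and right of it. Near 1 is clean, while 0.5 is fully mixed.
6. Place each site at (forward mode + reverse mode)/2, because the lobes flank it.
7. Leave motifs unresolved when their spacing is below the error indicated by replicates and summit-to-motif distances.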